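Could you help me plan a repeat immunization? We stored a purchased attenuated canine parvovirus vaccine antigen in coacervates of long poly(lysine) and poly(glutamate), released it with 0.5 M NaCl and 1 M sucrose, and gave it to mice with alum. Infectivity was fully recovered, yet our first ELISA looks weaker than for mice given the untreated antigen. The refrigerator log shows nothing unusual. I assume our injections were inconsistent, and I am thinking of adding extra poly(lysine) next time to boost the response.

Leave out the extra poly(lysine). Weaker IgG is the expected direction after this procedure, even with cold, fully infectious virus, and leftover polymer is more likely hindering than helping. Support for that expectation is limited, and the cause is unsettled, so work through the possibilities.

First, examine the released material under a microscope at injection concentration. Your release solution can restore infectivity while leaving droplets, so assay antigen in both phases.

Second, compare antibody binding to released and untreated virus in solution at equal capsid concentration. Weaker binding suggests covered epitopes.

Third, spin down each final formulation and calculate adsorption as 1 − (supernatant antigen / total antigen). Include an alum-free blank, since droplets also pellet. A drop when polypeptides are present suggests competition for alum.

Then repeat the immunization at matched doses, adding groups for virus in release solution, virus in release solution with polypeptides, and polypeptides alone. This separates vehicle effects from polymer effects.

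If the gap persists, try removing the polypeptides before adding alum. That remedy is untested, so judge it by IgG titers.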